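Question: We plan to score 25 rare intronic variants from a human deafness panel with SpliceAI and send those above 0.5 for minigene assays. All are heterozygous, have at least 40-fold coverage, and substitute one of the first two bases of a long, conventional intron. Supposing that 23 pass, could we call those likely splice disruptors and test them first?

Best answer: A cutoff placed ahead of the experiment invites the question of whom it excludes. Such rules mislead when the candidates include a kind of true positive that scores poorly. In introns, branchpoint variants are such a kind. They can score zero, so they need selecting by overlap with branchpoint maps, along with a flag for new acceptor dinucleotides between branchpoint and acceptor.

Both classes, however, lie near the far end of the intron. Your variants all alter the nearly invariant donor bases at its start, the textbook splice defect, which SpliceAI recognises well. So yes, call the 23 likely disruptors and assay them as planned. The minigenes will show which transcripts result.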